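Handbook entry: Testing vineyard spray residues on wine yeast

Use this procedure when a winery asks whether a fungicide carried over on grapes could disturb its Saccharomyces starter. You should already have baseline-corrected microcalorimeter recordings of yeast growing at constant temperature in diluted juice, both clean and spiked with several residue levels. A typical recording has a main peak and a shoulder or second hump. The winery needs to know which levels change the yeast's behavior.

1. Integrate the power P to obtain heat H, then graph P versus H. Heat tracks growth, so this removes delays and helps align the samples.

2. Mark off every phase at its peak or shoulder. A residue that spares the opening rise may still disrupt later metabolism.

3. Fit P = r0·H·(H0 − H)/(H0 − H + Hf) to one phase at a time, without resetting H. This separates maximal rate (r0) from half-saturation (Hf), with H0 marking projected nutrient exhaustion. Skip transitions and tails, which the equation does not describe.

4. Never clear a sample on its starting slope. That slope equals r0·H0/(H0 + Hf), so increases in both parameters can cancel.

5. For matching phases, calculate x = Hf,clean/(Hf,clean + Hf,spiked) and y = x·r0,spiked/r0,clean. This compares all cultures at one nutrient level.

6. Chart both values, since direction identifies the effect. From (0.5, 0.5), straight down means a reduced maximal rate, toward the origin means weaker apparent affinity, and sideways means compensation.

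7. Refit with shifted boundaries to expose unstable estimates. Trust them only if the phase peaks clearly beyond half of H0.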